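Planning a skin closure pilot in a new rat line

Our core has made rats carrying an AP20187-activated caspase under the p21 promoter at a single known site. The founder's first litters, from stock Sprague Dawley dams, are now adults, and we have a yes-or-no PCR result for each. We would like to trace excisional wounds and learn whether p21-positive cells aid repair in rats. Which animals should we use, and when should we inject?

Best answer: Breed one more generation first. Your carriers are heterozygous, and in the comparable mouse system a single 2 mg/kg dose may need two copies to slow healing. Too little caspase is the likely reason. Overlapping curves from your present rats could therefore just mean poor killing.

Pair carriers, budget four pups for each homozygote needed, and genotype with primers that detect both the insertion and the empty site. Assign homozygotes to drug and vehicle, and add drug-treated heterozygotes and wild types.

Inject shortly before excision. Mouse wound edges need no new transcription to make p21, which appears from stored message in as little as an hour and a half. Waiting several days for senescence can miss these cells' contribution. Trace wounds daily, express area as a fraction of day 0, and focus on the first three days.

The mouse evidence is limited and inconsistent between labs, so establish dose and timing in your rats. Count cells positive for p21 protein at 24 hours, keeping dermis apart from epidermis. If heterozygotes deplete well, they may be usable.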